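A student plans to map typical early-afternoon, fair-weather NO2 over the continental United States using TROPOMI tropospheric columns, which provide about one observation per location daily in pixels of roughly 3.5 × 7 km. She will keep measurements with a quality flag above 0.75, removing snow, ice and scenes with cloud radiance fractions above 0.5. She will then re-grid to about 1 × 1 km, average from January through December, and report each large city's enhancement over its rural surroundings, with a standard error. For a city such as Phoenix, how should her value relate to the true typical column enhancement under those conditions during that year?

Your sampling suits the question. Cloud gaps and passing weather could distort a week's map, but a year over Phoenix should provide a couple of hundred usable days, and the filtering matches your fair-weather, early-afternoon target.

The larger concern is how absorption becomes a vertical column. The retrieval divides the tropospheric slant column by an air mass factor that depends on an assumed NO2 profile, taken from a global model with cells roughly 100 km across. That works best where the air is similar throughout a cell. A city concentrates NO2 near the ground, where the satellite is least sensitive, while the model blends it with the surrounding countryside. Too much NO2 is therefore assumed to sit aloft, making the air mass factor too large and the urban column too small. Rural columns suffer much less, so subtraction does not cancel the error. Phoenix's bright ground and deep afternoon mixing soften this, but are unlikely to remove it.

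Pixel size also flattens peaks. Oversampling to 1 km sharpens the map without recovering true 1 km detail, although this matters little for an average over a metropolitan area so large.

Expect a clear, correctly located enhancement that is too low, by roughly 15 to 35%, depending on processor version and season. Your standard error may be only a few percent, but it excludes this persistent bias. Report the value as a probable underestimate, and for an absolute figure, recompute the air mass factors with high-resolution profiles and compare with ground-based Pandora columns where available.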